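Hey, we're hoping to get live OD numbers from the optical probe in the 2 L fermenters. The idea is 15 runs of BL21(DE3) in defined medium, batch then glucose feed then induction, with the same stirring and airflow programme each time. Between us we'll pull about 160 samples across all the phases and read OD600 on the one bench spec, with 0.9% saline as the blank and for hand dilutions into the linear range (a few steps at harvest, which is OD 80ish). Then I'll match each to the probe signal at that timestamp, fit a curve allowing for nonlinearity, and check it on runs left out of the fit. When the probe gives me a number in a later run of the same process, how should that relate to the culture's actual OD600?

Your probe will inherit whatever the bench method does to the cells, so I'd start with the saline. An osmotic shift can shrink or swell E. coli and change its scattering, but 0.9% saline is about 300 mOsm, reasonably close to typical defined media. Any mismatch late in the feed should cost roughly a few percent, and the cells won't lyse or grow appreciably during prompt dilution. Defined medium also absorbs little at 600 nm, so the saline blank matters only slightly in the earliest samples. A few well-mixed dilution steps should add only a few percent more error.

In the vessel, stirring and air also make bubbles that scatter light, and any antifoam changes those bubbles and adds droplets. This can be a substantial signal at low density. However, your programme repeats, so the calibration absorbs most of it. It would have to vary substantially between runs at the same density to mislead you, and your held-out runs would reveal that.

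Induction can also change cell size or produce inclusion bodies, altering scattering differently for the probe and the spec. Since you sample every phase of the same process, the repeatable part is included in the fit, and any remainder will show in the post-induction residuals.

So in a later run, the probe's number should match the dilution-corrected OD600 you'd get on that bench spec, within about the error seen in your held-out runs. My rough expectation is 5–10% over most of the range, with poorer relative accuracy just after inoculation and possibly near OD 80 if the probe response flattens. Your plan is sound as it stands.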